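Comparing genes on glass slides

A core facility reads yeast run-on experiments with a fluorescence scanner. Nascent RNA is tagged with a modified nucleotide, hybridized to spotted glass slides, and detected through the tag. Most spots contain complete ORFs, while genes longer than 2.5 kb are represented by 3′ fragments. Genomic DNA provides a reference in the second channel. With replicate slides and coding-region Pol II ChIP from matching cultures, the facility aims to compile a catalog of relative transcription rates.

Changing the detector does not remove the run-on labeling step. Run-on ratios can fall with ORF length more steeply than ChIP ratios, inflating short genes. Neither the DNA channel nor a constant offset between spot types removes this continuous excess. Because it has been characterized on only one yeast membrane platform, its size on slides must be measured.

Normalize and average the run-on/DNA ratios. Express both assays as z-scores of log2 values over their common genes, recording the run-on log2 mean and standard deviation (SD). For each spot type separately, smooth each assay against length by lowess, beginning with a 20% span. Then calculate:

bias = run-on curve − ChIP curve

corrected log2 rate = (run-on z − bias) × SD + mean

Back-transformed values form the catalog. The quantity 2^(bias × SD) gives the fold distortion, and overlapping curves mean that no adjustment is needed.

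The procedure retains gene-specific variation and ChIP's own length dependence, which is assumed to be real. A final plot should reproduce that dependence without an additional discontinuity at 2.5 kb.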